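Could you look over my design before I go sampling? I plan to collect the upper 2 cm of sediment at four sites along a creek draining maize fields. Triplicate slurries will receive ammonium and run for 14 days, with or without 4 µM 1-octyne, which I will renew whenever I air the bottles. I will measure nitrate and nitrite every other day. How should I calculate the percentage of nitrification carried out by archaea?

Dividing the octyne rate by the control rate and calling it archaeal would give archaea too much credit. In shallow stream slurries like yours, ammonia-oxidizing bacteria multiply and substantial nitrate forms under 4 µM octyne, renewed or not. Partly inhibited bacteria probably make most of that nitrate.

The essential addition is qPCR for bacterial amoA on days 0 and 14, both with and without octyne. At each site, also include ammonium-amended bottles with 6 µM acetylene, and bottles without added ammonium. Calculate rates from nitrate plus nitrite, since ammonium loss can understate them by up to about threefold. Count archaeal amoA too, but do not read it as activity, because these archaea increase even when nitrification is blocked.

Then decide site by site. Where bacteria grow only without octyne, use the usual subtraction and state that comammox is unresolved. Where they grow in neither treatment, extend the run. Where they grow and nitrate forms under octyne, as you should expect, report your percentage as "octyne-resistant nitrification", an upper bound on the archaeal share.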